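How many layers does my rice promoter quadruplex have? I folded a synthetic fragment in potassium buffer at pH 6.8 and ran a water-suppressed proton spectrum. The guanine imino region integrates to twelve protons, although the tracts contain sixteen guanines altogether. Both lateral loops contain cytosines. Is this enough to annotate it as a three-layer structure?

Twelve iminos can arise from three quartets, or from four when a stacked loop C•C pair exchanges protons and broadens one layer away. Cooling may not stop that motion. Without reannealing, record your folded sample from pH 4.5 to 9.4, including 5.0 and 5.8. Where intensity peaks, divide one conformer's total Hoogsteen imino area by four times its single-proton area. That count holds at pH 6.8 only if the aromatic fingerprint and conformer ratios persist. How commonly this happens is unknown, so let your titration decide.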